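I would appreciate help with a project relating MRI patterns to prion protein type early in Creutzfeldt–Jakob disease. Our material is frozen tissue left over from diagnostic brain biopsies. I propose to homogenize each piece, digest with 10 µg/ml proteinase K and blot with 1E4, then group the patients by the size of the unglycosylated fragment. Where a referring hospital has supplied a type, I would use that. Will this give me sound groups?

At that enzyme concentration, your type 2 group could include patients who don't belong there. After 5–10 µg/ml proteinase K, 1E4 reveals a band of about 19 kDa in type 1 sporadic CJD and in a protease-sensitive inherited CJD. Insufficient digestion thus lowers the apparent size of type 1. This knowledge comes from autopsy brain. Biopsies may well behave alike, so avoid those conditions for yours.

First, keep back some tissue for frozen sections before homogenizing anything.

Second, and most important, digest above 25 µg/ml, where the 21 kDa band of type 1 predominates. A suitable recipe is 50 µg/ml at 37 °C for one hour. Prepare two blots, one for 1E4 and one for 3F4.

Third, process three controls with the biopsies, using the same load and exposure. Known type 1 must run at 21 kDa, known type 2 must run at 19 kDa, and non-CJD brain must be blank. Classify nobody from a run that fails until you have corrected it.

Fourth, read whichever unglycosylated band dominates. A solitary 21 kDa band is type 1, and a strong 19 kDa band on either blot supports type 2.

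Fifth, ask the hospitals how they typed their cases. Any type 2 result obtained with 1E4 at 25 µg/ml or below needs repeating at 50 µg/ml. It stands if 19 kDa still prevails, becomes predominantly type 1 if 21 kDa prevails, and is withdrawn if nothing remains. Without tissue for a repeat, list the type as undetermined.

Finally, don't treat an empty lane as overturning a diagnosis, since this digest removes protease-sensitive abnormal protein. Histoblot the reserved sections next to non-CJD tissue, with thermolysin at 150 µg/ml and 70 °C for one hour, and detect with 3F4. Staining shows abnormal protein but cannot type it, so analyze those patients' scans as a separate, untyped group.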